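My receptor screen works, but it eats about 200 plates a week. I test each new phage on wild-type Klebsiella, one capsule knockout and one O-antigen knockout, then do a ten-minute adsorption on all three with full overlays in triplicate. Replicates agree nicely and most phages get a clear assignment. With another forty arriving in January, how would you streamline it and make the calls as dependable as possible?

I would assign phages by spot titration and reserve adsorption assays for unclear cases. Your replicates already agree, so independent confirmation will buy more than triplicate overlays.

1. Spot 5 µL of eight tenfold dilutions with a multichannel onto dried square overlays. At six phages per plate, forty phages on three strains take 21 plates, with room for a known capsule phage and an O-antigen phage.
2. Repeat on another day with fresh cultures. Score individual plaques, since clearing at high titre can reflect depolymerase activity or lysis from without.
3. Fix the rules beforehand. For example, call dependence at a 1,000-fold drop in plating efficiency, no major dependence below tenfold, and anything between unresolved.
4. Run adsorption on unresolved phages and a few representatives of each class, spot titrating the supernatants alongside a cell-free control. Add a 60-minute sample on knockouts that give no plaques, to catch slow binding.
5. Confirm calls on the corresponding complemented knockout, which is your best protection against secondary mutations.

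Rough capsule knockouts, even ΔwcaJ, can retain large polysaccharide that may still bind phage. This doesn't hold in every strain, so check yours once beside wild type on an alcian blue gel, and compare a mutant in a different capsule gene before calling leftover binding capsule-independent.

Check once that the O-antigen knockout retains its capsule, because LPS defects can reduce capsule retention in Klebsiella. Phages that plate on both knockouts may use either structure, core LPS or a protein, so try a double knockout or sequence resistant mutants.

Before January, run ten previously assigned phages blind, including some awkward ones. Keep full overlays for any whose plaques are uncountable in spots.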